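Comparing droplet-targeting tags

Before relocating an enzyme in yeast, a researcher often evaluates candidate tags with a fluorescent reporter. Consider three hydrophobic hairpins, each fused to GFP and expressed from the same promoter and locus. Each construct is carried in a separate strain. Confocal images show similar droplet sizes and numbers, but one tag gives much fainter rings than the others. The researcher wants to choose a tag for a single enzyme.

Measure background-corrected droplet fluorescence under identical imaging settings, and rank the tags directly. Dim signals can mislead when several anchored proteins share a cell and appear to compete for droplet surface. The effect on yield varies among laboratories and is checked by comparing combinations with single fusions. Here every reporter is already expressed alone, so the other constructs cannot be crowding it. The faint rings reflect that construct's own expression, folding, stability or targeting. Choose a bright, cleanly localized tag, and confirm that the enzyme remains active when fused to it.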